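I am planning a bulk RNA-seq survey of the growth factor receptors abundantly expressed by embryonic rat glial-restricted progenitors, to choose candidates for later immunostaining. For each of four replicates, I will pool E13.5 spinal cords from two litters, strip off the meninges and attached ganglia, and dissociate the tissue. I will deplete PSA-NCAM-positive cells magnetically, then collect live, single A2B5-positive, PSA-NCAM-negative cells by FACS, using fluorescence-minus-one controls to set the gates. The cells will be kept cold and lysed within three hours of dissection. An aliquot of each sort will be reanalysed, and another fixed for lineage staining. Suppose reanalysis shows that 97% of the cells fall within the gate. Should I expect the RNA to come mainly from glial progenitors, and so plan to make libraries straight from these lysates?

Your 97% tells you that the sorter collected what you asked for, so the question is how well that surface profile identifies glial progenitors. In E13.5 rat spinal cord, it does so well. A2B5 also labels some neuronal cells, but these generally carry PSA-NCAM, which you select against twice. Stripping the meninges and ganglia removes the main neighbouring sources of contamination, and mature astrocytes and oligodendrocytes have yet to appear.

Could dissociation make a neuronal cell look negative? Harsh proteolysis can remove NCAM while sparing the gangliosides that A2B5 recognises, and reanalysis would not reveal that. However, the loss would have to be extensive for neuronal cells to dominate, and it would be conspicuous as a shortage of PSA-NCAM-positive cells in tissue rich in young neurons. Your fixed aliquot also tests lineage independently of the sorting gate, so you have already covered this possibility.

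A share of cells is not necessarily the same share of RNA. Still, the stray 3% would need about thirty times as much RNA per cell to supply half the total, which is implausible beside actively growing progenitors. RNA released from broken cells is largely washed away or diluted in sheath fluid. Either source could contribute a few misleading transcripts, but that matters much more for rare receptors than for the abundant ones you want.

The progenitors themselves have little opportunity to change before lysis. Three hours, mostly cold and without culture, is too short for appreciable differentiation. Dissociation can induce immediate early genes, but is unlikely to rewrite the list of abundant receptor messages, and clipping a receptor off the surface does not remove its transcript. Your later immunostaining will in any case show which cells carry each candidate.

I would expect, with good confidence, that the RNA will come mainly from glial progenitors, although they need not be a uniform population. Read the lineage stains as you intended, and plan to make the libraries straight from these lysates. Further purification would cost cells and time for little gain.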